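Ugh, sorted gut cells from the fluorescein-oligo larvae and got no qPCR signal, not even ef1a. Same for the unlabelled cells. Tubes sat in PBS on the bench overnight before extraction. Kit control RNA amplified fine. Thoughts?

The night in PBS is the likeliest cause. Sorted gut cells are fragile and rich in RNases, so they probably died and their RNA degraded or leaked into the buffer. Failure in the unlabelled cells argues against the fluorescein oligo, and the kit control shows that the amplification works, though it says nothing about extraction unless it went through that too. I would repeat the sort rather than try to rescue these samples.

1. Fix the handling first. Keep dissociation short, hold the cells on ice, and sort directly into lysis buffer, such as 350 µl RLT Plus with 1% beta-mercaptoethanol. Vortex promptly, then extract or freeze at minus 80°C. Keep the sorted volume below about a tenth of the buffer volume, or use TRIzol LS at three parts to one part sample for larger volumes.
2. Low input or extraction loss could be contributing, since small pellets are easily lost. Aim for 5,000 to 10,000 live cells per fraction, use a micro-scale column with carrier RNA, and elute in about 12 to 14 µl. With only a few hundred cells, a direct lysis-to-cDNA kit is better.
3. The sorted events may have been mostly debris or dead cells, as gut contents autofluoresce. Include a viability dye such as DAPI, set the gate with untreated larvae, and sort a few events onto a slide to check that they are cells.

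Before using more treated larvae, do a trial with untreated ones. Extract a few whole larvae, some unsorted suspension and some freshly sorted cells, then run ef1a on all three beside a known good zebrafish cDNA. If that cDNA fails, suspect the primers. If it works but whole larvae fail, suspect extraction or reverse transcription. Loss starting at the suspension implicates dissociation, while loss only after sorting points to gating or cell number.

Don't rely on a NanoDrop here, because even a good yield will probably be below its useful range.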